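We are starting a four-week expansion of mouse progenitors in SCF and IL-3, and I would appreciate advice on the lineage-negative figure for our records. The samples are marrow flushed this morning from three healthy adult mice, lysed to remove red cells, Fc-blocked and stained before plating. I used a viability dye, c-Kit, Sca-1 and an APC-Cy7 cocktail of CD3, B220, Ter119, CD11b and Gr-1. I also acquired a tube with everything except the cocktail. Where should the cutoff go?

Put it just above the negative cells in the tube lacking the cocktail, which is a standard fluorescence-minus-one gate. The concern with that control arises after weeks in IL-3, when abundant mast cells take up antibody nonspecifically and appear weakly lineage-positive. You stained marrow straight from the animal, where mast cells are very rare, so these samples need neither heparin nor an isotype-based cutoff.

Exclude debris, doublets and dead cells, then transfer the gate to each mouse's sample. Record the events below it as a percentage of live single cells.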